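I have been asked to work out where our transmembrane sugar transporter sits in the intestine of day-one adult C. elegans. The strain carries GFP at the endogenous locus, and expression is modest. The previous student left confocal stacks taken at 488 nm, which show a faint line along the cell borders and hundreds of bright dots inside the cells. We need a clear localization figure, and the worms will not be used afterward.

Most people would mount live worms and turn up the laser. But many of those dots are probably autofluorescent gut granules, which would brighten along with the GFP.

I will heat-fix instead. Although I would expect heat to ruin GFP, reporters anchored in membranes generally keep their brightness and position, while the granule glow nearly vanishes.

I will rinse the adults in S medium without levamisole, leave them in a minimal volume, and add about 1 ml of 95°C water. Then I will cool them promptly, return them to S medium and mount them on a grooved 10% agar pad. I should pilot a few seconds to a minute and keep the shortest exposure that works.

The evidence for this is thin, so I need live siblings and untagged worms, live and fixed, all imaged that day at identical settings. I will compare the transporter's pattern and brightness in granule-free areas. Lumen shape must come from live animals because heat rounds it, and a soluble or mitochondrial marker would also need live imaging.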